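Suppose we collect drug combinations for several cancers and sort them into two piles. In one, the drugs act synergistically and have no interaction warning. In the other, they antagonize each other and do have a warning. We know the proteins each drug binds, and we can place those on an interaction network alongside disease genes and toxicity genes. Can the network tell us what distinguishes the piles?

Notice that the pile without warnings is also the synergistic pile. Such pairs tend to have shorter paths to disease genes, and to toxicity genes as well. If you read raw separation as safety, you will get the piles backward. Central or numerous targets might explain this, although that remains untested.

So let's ask where a signal from the targets concentrates. Take STRING links above 400. A walker starts at any of the pair's targets with equal chance. At every step, it moves to a neighbor with probability one half, and otherwise restarts. Once the visiting probabilities stabilize, remove the targets, sort the rest, and keep everything above the bend in the curve. Run positive-tailed preranked enrichment on disease and toxicity sets containing 5–500 genes, then compare normalized scores within each cancer using rank-sum tests in both directions.

Now you should see disease enrichment favoring the first pile, and general toxicity and liver injury favoring the second. Heart and nerve toxicity can stay reversed, so look for genes they share with the disease. And remember that our piles differ in two ways, so warnings alone may separate pairs less.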